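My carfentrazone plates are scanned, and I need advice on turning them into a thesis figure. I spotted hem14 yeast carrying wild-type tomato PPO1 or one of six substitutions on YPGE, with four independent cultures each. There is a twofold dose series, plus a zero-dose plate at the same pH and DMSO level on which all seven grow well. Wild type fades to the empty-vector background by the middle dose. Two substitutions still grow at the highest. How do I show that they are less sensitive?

Normalize every spot to the same culture on the zero-dose plate, so that differences in general vigor do not count as tolerance. Using images from one time point, calculate relative growth as (treated intensity − background)/(untreated intensity − background). Keep the measurement area constant and avoid saturated scans.

Next, plot relative growth against dose on a logarithmic axis, showing all four cultures and their mean for each construct. Report each substitution's difference from wild type with a confidence interval, treating cultures as the replicates. For the two that persist, state that growth continued at the highest dose tested, without extrapolating an endpoint.

I would have sent you back to the bench if wild type had grown across the series. That happens when the dose is too low for intact yeast or the pH is unsuitable for the compound, and survival then says nothing about resistance. Yours reaches background midway, so the existing plates answer the question. Give the pH and the form of carfentrazone in the legend, and describe the result as reduced sensitivity in yeast.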